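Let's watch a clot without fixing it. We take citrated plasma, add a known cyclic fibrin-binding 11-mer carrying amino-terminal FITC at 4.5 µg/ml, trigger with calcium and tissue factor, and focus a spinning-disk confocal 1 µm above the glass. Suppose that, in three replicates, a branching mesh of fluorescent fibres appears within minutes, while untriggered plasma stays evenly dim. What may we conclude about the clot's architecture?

We notice that fluorescein is a sizeable addition to a peptide of only eleven residues, and we might wonder whether the labelled probe still finds fibrin. Had it lost its binding, however, we would see a diffuse glow after triggering too. Had it begun to aggregate or stick indiscriminately, we would expect specks or coated glass in the untriggered plasma. Instead we see branching fibres that appear within minutes, only when coagulation starts, and fibrin is the one material in plasma that builds such a mesh. Somewhat weaker binding would reduce the contrast without redrawing the network, so we can trust the label.

We may conclude that we are watching fibrin assemble, reproducibly, into a branched, interconnected network in an unfixed, hydrated clot. We can follow when the fibres appear and measure their lengths, orientations, branching and spacing in this plane, 1 µm above the glass, bearing in mind that their apparent widths are set largely by optical resolution. Our mesh is the clot's fibrin scaffold, seen as it forms.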